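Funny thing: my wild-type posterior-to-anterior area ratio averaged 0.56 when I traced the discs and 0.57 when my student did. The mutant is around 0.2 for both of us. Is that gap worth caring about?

No, the gap between 0.56 and 0.57 isn't worth caring about. It is a difference of about 2%, which is easily produced by drawing the outline or compartment boundary slightly differently. The drop to around 0.2 in the mutant is roughly 36 times larger, and you both see it, so your tracing agrees very well for this purpose.

Carry on as you are. For the final dataset, either use one person's measurements throughout or have each of you trace a share of both genotypes, ideally with the filenames coded. If you both traced the same discs, average the two values for each disc so that it counts only once.

When you write it up, show the individual discs and give the absolute anterior and posterior areas alongside the ratio. That tells the reader whether the posterior shrank, the anterior grew, or both.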